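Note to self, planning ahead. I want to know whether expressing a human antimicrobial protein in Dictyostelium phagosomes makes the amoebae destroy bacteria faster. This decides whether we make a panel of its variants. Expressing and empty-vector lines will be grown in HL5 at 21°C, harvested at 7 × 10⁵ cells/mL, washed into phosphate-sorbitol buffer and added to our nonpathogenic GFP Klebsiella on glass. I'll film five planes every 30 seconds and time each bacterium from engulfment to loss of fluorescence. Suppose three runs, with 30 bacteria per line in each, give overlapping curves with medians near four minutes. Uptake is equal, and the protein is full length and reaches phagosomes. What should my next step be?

With equal uptake and a full-length protein reaching phagosomes, the obvious technical explanations for a null result are largely gone. What catches my attention is the control median. These amoebae already extinguish a bacterium in about four minutes, which is only eight frames.

Some of that interval must go to closing the phagosome, acidifying it and delivering its contents, including my protein. An extra antimicrobial activity may have very little time left to save. Overlapping curves would therefore be expected both from an inactive protein and from an active one added to a system already working near its limit.

Ninety bacteria per line across three runs should expose a large shift, so I doubt that more of the same would change my decision. Faster imaging would sharpen the timing without creating room for improvement. Five planes should guard reasonably against bacteria drifting out of focus. GFP loss is an indirect measure, probably reflecting acid entering a damaged bacterium, but it is suitable for comparing matched lines and is not my main worry.

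What I need is a slower baseline. A tougher bacterial species might provide one, but it would also change susceptibility to the protein and the behaviour of the reporter. A host with impaired killing lets me keep the same Klebsiella, constructs and analysis. A kil1 knockout fits, since it should engulf these bacteria while destroying them much more slowly. Faster loss there would show that the protein can contribute in a weakened phagosome. It would not show improvement of normal amoebae, but it would give me an assay capable of ranking variants.

My next step is to put the expression construct and empty vector into kil1 knockout cells and repeat the comparison with longer films, holding off on the panel. I will check that the empty-vector mutant really is much slower and that the protein still reaches its phagosomes. I will make variants only if expression reproducibly shortens the time in that background. I am fairly confident that the four-minute result is too compressed to justify abandoning the protein, but quite unsure whether it will prove active.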